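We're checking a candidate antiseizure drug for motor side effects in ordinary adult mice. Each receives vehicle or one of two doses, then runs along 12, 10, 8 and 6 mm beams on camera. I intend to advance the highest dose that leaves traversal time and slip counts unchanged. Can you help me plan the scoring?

That rule could pass a dose that impairs walking, since unsteady mice sometimes keep pace by crawling. First, code the clips to conceal dose and assign each an outcome: stepped on top with belly raised, crawled by dragging or clasping, or failed. Make each animal's share of attempts walked a main endpoint, and read times and slips by outcome. Compare doses with vehicle at every size, because effects might emerge only midway through the series or at 6 mm. Support comes from one mutant line and other labs' findings vary, so verify whether your crawlers match your walkers' pace on identical beams.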